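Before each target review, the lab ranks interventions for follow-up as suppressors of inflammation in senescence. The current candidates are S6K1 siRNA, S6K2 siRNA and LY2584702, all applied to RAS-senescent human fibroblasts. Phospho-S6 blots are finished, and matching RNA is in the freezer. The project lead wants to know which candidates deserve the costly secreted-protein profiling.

The only completed readout is phospho-S6, which could rank these candidates backward.

1. Use the blots to confirm drug activity only. LY2584702 suppresses the signal but barely lowers IL1A and IL1B, while either knockdown lowers cytokines with little signal loss.

2. Measure both transcripts in the stored RNA, since this pattern rests on limited evidence.

3. Rank by fractional reduction, 1 − 2^(−ΔΔCt), against matched controls. Include confidence intervals, because a slight drug effect may be indistinguishable from zero.

4. Budget any drug follow-up from its own estimate, because knockdown values would buy too few replicates.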